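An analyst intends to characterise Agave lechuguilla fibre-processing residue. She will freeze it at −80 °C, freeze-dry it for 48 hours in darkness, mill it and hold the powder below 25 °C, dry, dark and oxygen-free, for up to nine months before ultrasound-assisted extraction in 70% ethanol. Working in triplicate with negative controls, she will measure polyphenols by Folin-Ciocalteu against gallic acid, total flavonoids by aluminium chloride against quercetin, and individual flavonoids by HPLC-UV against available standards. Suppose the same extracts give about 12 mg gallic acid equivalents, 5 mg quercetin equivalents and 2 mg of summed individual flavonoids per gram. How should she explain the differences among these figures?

I'll follow the flavonoids from the residue onward. While it is wet, enzymes can oxidise them or remove their sugars, but freezing and freeze-drying largely stop that. Milling exposes more surface, so I wonder about nine months in storage. The main routes of loss need water, oxygen, light or heat, and she has restricted all four, so I expect little change. More decisively, all three assays use the same extracts. Anything lost beforehand is unavailable to all of them, and explaining the gaps through degradation would require much of the flavonoid to become products that still give colour but escape HPLC identification. That is unlikely under these conditions.

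Next, 70% ethanol recovers many glycosides and aglycones, leaving wall-bound phenolics and some polymers in the solids. That makes every figure a measure of extractable material, but it cannot separate figures obtained from the same liquid.

The paths divide at detection. Folin-Ciocalteu responds to flavonoids, other phenolics and non-phenolic reductants such as ascorbate, all expressed as though they were gallic acid. Aluminium chloride responds to structures that complex aluminium, with a colour yield that varies considerably among flavonoids, all expressed as quercetin. HPLC counts only the resolved peaks she can match to standards. Other glycosides, minor compounds and oligomers are left out of the sum, which could easily account for a two- or threefold gap.

I would therefore explain 12, 5 and 2 mg per gram as an ordinary, compatible pattern from methods with different selectivity and calibration. They represent broad reducing capacity, aluminium-reactive flavonoids and the identified flavonoids, respectively. She should report each in its own units and avoid subtracting them to claim 7 mg of non-flavonoid phenolics or exactly 3 mg of unidentified flavonoids. The differences are not evidence of storage loss or a failed assay.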